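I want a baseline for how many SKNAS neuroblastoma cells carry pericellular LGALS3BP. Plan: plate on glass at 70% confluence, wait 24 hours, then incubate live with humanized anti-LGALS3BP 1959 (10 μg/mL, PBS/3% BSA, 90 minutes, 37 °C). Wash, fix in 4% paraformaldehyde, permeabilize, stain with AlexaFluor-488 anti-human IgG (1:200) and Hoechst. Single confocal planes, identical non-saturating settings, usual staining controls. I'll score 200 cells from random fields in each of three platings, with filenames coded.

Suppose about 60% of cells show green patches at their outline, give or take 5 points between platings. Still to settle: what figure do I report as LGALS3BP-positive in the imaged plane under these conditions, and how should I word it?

The obvious reading is that about 60% of cells carry pericellular LGALS3BP that the antibody can reach. The primary goes onto live cells, so it first meets protein outside the plasma membrane, and patches at the outline fit a secreted protein that binds the cell surface and matrix. Counting 200 cells gives a sampling error of roughly 3.5 points, so a 5-point spread between platings is good agreement.

Could the green be antibody sticking or being taken up nonspecifically? To change the figure, that would have to produce distinct patches at the outline of a sizeable share of cells. Some fluid uptake is likely in 90 minutes at 37 °C, and permeabilization lets the secondary see it, but it would mostly give faint internal dots, which don't meet the scoring rule. Neuroblastoma cells aren't expected to carry appreciable Fc receptors, and 10 μg/mL in 3% BSA is an ordinary staining condition. General stickiness of human IgG or of the secondary would also appear in the isotype and secondary-only samples that make up the usual controls. With those blank at the outline at the same settings, there is no reason to discount the count.

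The straightforward reading holds, and I'll report about 60%, using the mean and standard deviation of the three platings. The wording will be: "Approximately 60% of SKNAS cells (± 5 percentage points; three platings, 200 cells each, scored blind) showed pericellular LGALS3BP staining in a single confocal plane, after live labeling with antibody 1959 (10 μg/mL, 90 minutes, 37 °C) 24 hours after plating on glass."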